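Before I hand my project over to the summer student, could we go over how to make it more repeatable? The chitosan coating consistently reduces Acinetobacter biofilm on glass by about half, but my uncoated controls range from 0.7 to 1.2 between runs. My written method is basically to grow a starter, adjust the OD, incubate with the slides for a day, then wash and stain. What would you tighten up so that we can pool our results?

I'd standardize the starter and the wash, then pool results as coated relative to uncoated within each run. Controls ranging from 0.7 to 1.2 are ordinary for crystal violet, and a consistent halving suggests that your assay already works well.

Write down your current conditions as numbers, keeping whatever already works. Include whether the starter is shaken, and how fast, because a static A. baumannii starter can give much more biofilm on glass than a shaken one, even when diluted to the same OD. Have the student do whichever you've been doing, and pool only runs with the same kind of starter. Where you have no fixed habit, streak weekly from one frozen stock, grow a single colony without shaking in 5 mL of your usual medium for about 24 hours, and dilute to an OD600 of 0.05 in fresh medium. Incubate for 24 hours, give or take 30 minutes, in a humidified box at your usual temperature. Specify the vessel, volume and slide orientation, because Acinetobacter often grows most heavily at the air-liquid interface. Also record the glass cleaning, chitosan lot, coating recipe and drying time.

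Washing is where two people are most likely to differ. Use three gentle dips in fresh PBS, air dry, stain in 0.1% crystal violet for 15 minutes, and rinse three times in water. Move the slides to clean vessels, elute in a fixed volume of 30% acetic acid for 15 minutes, and read at 590 nm, diluting anything beyond your reader's linear range. One batch of stain for the whole summer removes another variable.

Each run should have at least three coated and three uncoated slides, plus sterile blanks of both kinds, since the coating can change background staining. Subtract the matching blank, average the slides, and calculate one ratio per run. Analyze the log ratios with runs as your n, keep the raw readings, and agree on exclusion rules beforehand, such as growth in a blank.

Before you leave, do two or three runs side by side from the same cultures. If your ratios agree, go ahead and pool. If they don't, swap who washes and stains to locate the difference. A short phone video of your rinsing will teach it better than any written description.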